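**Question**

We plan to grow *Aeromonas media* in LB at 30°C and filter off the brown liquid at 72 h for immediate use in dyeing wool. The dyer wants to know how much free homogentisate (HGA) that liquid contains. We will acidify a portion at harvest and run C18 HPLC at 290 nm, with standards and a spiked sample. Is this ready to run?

**Best answer**

One late measurement of something short-lived does invite caution, since it misleads whenever it stands in for earlier events. For instance, a transcript suppressed by a protein synthesis inhibitor can catch up and later seem never to have been affected.

HGA peaks around first browning and can be nearly gone 12 h later, probably through oxidation. Identifying the pigment's precursor would therefore require sampling at first colour.

Your dyer, however, asks about the liquid as harvested, and an earlier peak cannot change that answer. Go ahead at 72 h, and report the concentration, or your detection limit if no peak appears.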